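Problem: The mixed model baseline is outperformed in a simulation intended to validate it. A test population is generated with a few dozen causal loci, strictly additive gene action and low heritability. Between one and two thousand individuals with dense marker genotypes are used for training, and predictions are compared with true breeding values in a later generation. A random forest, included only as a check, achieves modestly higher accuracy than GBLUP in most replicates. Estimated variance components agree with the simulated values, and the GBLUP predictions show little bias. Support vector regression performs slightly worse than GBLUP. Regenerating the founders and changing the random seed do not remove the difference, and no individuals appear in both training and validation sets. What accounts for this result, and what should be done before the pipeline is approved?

This is most likely a real effect of sparse genetic architecture. GBLUP shrinks all markers equally, while a forest can favour those near the few larger loci, even without epistasis. With so few loci, low heritability and a small training set can add to that advantage. Support vector regression also lacks marker selection, and the sound variance estimates and low bias suggest GBLUP is working.

Before approval:

1. Fit BayesB or BayesCπ to the same replicates, expecting it to match or beat the forest.
2. Simulate thousands of causal loci at the same heritability, where GBLUP should draw level or lead, because the forest's accuracy falls while GBLUP's barely changes.
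3. Remove any causal variants from the marker panel and compare paired differences again.

If the first two behave as expected, approve the pipeline and document the dependence on architecture. Otherwise, check that the methods receive identical markers and that no predictor derives from true breeding values.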